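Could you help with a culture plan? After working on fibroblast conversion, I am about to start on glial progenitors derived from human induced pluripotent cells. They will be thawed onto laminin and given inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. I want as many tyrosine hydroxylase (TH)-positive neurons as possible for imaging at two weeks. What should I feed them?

The detail I would pause over is your change of starting cell. Procedures that look universal often suit one kind of input, and make others seem worse than they are. People analysing the brain's grid cells meet this when choosing time points: keeping the most active favours real recordings, while sampling randomly favours simple simulations.

Your corresponding choice is the medium. If you bring along the standard NDiff227 with CHIR99021, SMAD inhibitors and valproate, you will lose most of your potential TH neurons and may blame the line.

Give 2 µg/mL doxycycline in glial medium the day after transduction, and keep it present. On day 3, move to Neurobasal with B27 and customary support: 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Leave out the entire cocktail, particularly CHIR99021, however useful it is for fibroblasts. Glia may need less help because they are developmentally closer to neurons, though that is untested. Expect something like a twelvefold gain, and check it in your line by counting TH cells, since general neuronal markers can miss the difference.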